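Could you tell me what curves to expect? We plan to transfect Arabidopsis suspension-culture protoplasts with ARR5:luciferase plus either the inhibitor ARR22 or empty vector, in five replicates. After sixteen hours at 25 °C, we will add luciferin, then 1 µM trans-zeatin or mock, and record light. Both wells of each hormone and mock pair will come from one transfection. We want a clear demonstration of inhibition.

Uneven DNA uptake is the usual concern, but splitting each transfection gives every hormone well a matched baseline.

Look instead at the long gap between supplying a reporter and asking it to change. A signal that has been building for hours can swamp a fresh increment, and an inhibitor can only remove the increment that you could see without it.

Expect bright wells, with zeatin and mock curves close together even in the empty-vector samples. Luciferase accumulated overnight probably explains this. ARR22 will have little visible response to block, so it may seem not to work.

Begin recording about six hours after transfection, and add hormone at seven. That alone gives only a small bump, peaking about an hour later, apparently because the cells are short of B-type response regulators. So also include 1 µg ARR2 plasmid with 3 µg reporter and 1–2 µg ARR22 or vector per 200,000 cells. Read until hour seventeen and subtract the mock area from the zeatin area. You should then see a large rise with ARR2, which is blocked when ARR22 is present.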